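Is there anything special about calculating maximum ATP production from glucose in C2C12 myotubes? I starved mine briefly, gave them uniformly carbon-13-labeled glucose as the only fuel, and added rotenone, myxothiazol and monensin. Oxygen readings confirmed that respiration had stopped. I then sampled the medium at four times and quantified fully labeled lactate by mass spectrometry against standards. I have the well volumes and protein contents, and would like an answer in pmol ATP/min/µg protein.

Fit the amount of labeled lactate released against time, because that slope determines your answer. First convert each concentration to pmol per well, allowing for the medium and lactate removed at earlier samplings. Use the interval over which accumulation is linear after the drugs have taken effect.

One glucose gives two lactate and two net ATP, so the slope in pmol lactate/min equals pmol ATP/min. Divide by µg protein, then average across independent experiments. This assumes negligible growth, which is reasonable for myotubes during a short assay.

This drug combination does need extra care when capacity is inferred from extracellular acidification. In that case, cells can produce an acid signal even without sugar, and matched sugar-free wells are needed to judge how much the result may be inflated. You measured labeled lactate, which comes from the glucose you supplied. Protons from another source cannot add to that measurement, and neither can lactate from unlabeled glycogen. You can therefore report your rate as calculated, with no deduction for background acid.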